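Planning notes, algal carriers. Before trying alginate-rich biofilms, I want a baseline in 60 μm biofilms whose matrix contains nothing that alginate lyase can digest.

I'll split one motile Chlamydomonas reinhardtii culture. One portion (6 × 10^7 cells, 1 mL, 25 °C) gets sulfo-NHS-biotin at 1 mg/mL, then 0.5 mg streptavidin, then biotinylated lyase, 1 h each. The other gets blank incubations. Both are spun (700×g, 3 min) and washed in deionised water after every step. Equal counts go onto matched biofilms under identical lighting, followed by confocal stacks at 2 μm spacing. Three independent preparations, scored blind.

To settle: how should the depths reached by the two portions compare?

With nothing for the lyase to digest, we need to ask whether the coating changes how the cells move. Let's take drag first. Biotin, streptavidin and lyase add roughly 10 to 20 nm to a cell about 5 μm in radius. Drag scales with radius, so that costs less than 1%. Flagellar damage is more plausible, because roughly 2 mM sulfo-NHS-biotin will label flagellar surfaces as well as the wall. However, the charged reagent stays largely outside the membrane, while the dynein motors are inside, so we expect beating to continue. The stresses of spinning, water washes and three hours at high density are shared by both portions.

Would modest slowing matter? At roughly 100 μm/s, a free cell covers 60 μm in under a second, and even at half speed it needs little more. Over minutes, depth should depend mainly on whether a 10 μm body finds open channels. A large loss of thrust or of motile cells could matter, but we have little reason to expect either from this surface labelling.

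We should also check whether streptavidin runs short and bridges cells into clumps. Half a milligram is about 9 nmol, or roughly 10^8 molecules per cell. A surface of about 300 μm² holds roughly 10^7, so we have around a tenfold excess over a monolayer. At 9 μM, accessible biotin should be capped within seconds. Cells also collide on that timescale, so a few doublets may form, but prompt mixing leaves little opportunity for extensive bridging. The preceding wash removes most of the free biotin that would compete.

We should therefore expect the two portions to reach about the same depths, with broadly overlapping distributions. Both may remain shallow if the matrix is tight, but the coated cells should have no enzymatic advantage and no substantial handicap.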